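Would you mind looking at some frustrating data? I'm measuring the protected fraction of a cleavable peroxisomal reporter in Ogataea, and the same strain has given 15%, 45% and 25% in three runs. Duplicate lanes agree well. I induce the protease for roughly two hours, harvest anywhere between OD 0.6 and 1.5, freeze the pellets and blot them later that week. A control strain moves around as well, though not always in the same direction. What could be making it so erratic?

The likeliest culprit is culture state. Between OD 0.6 and 1.5, growth and carbon supply can change, shifting protease induction and peroxisome abundance, and each strain may be caught at a different point. Keep precultures exponential, induce at one OD, say 0.4, and time the two hours exactly.

Next is cleavage after harvest, because thawing breaks peroxisomes and exposes protected reporter to protease. Quench straight into cold 10% TCA before freezing, then lyse under denaturing conditions. Your duplicate lanes only show that the blotting is consistent.

To separate these, induce three cultures at different ODs and split each between TCA and your usual handling. Differences within pairs implicate handling, while a trend across the TCA samples implicates growth. Probe for the protease too, and if its level still wanders, try constitutive expression.

Even consistent blots may undercount import, since protease can probably enter peroxisomes on its substrate and keep cutting. To check, image a fluorophore that cleavage separates from the targeting tag.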